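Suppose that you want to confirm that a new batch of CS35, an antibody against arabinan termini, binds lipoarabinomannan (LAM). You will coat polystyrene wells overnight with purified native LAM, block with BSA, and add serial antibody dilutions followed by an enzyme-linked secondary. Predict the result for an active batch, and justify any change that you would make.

Model answer. Binding reports only exposed sites, so a chemically decorated antigen can give deceptively little signal. Esters probably cover many LAM termini, and removing them with alkali makes a CS35/A194-01 sandwich saturate at about 8- to 10-fold lower concentration.

That benefit requires the treated antigen to stay in the well. Here LAM is held by adsorption alone, which probably depends on fatty acids that alkali also removes. Native LAM gives the better signal in this format, and retains enough free termini for CS35 to bind.

I would therefore coat native LAM as planned. An active batch should give a signal that rises with antibody concentration towards a plateau, well above uncoated wells.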